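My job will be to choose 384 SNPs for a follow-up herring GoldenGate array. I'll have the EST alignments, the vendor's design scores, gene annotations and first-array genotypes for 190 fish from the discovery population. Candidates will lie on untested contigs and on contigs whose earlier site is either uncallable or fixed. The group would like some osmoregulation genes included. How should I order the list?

These won't all be independent bets. Many come from the same raw material as a bet already lost, and the way it was lost should count. If I never got a proper look, I've learned little about the material. If I looked properly and found nothing, I have reason to distrust whatever told me to look there.

An uncallable site belongs to the first case, probably because of an intron or variant under one oligo. A site fixed across 190 herring belongs to the second. Its minor allele probably came from sequencing errors or a scarce haplotype, and the very same reads may be vouching for my replacement. Sorting on vendor scores would promote assays that run beautifully and distinguish no fish.

I can't reason my way to the size of the effect, but the available figures, though sparse, are useful. Monomorphism persists strongly across a contig, and failure barely persists. Untried and failed contigs both give a marker a little over half the time, roughly 1.5 times the rate for monomorphic contigs.

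So I'll label each contig by history before looking at scores. Untried and failed contigs will share the top tier, with new oligos placed away from failed ones. Monomorphic contigs go at the bottom. If wanted osmoregulation genes land there, I'll allow about three assays for each marker I need, instead of two.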